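# Similar engulfment mechanics need not mean similar uptake efficiency

When you compare how well particle coatings drive phagocytosis, engulfment mechanics tell you how uptake proceeds, not how often bound particles get inside. Human neutrophils without serum engulf micropipette-delivered C3b and IgG beads with similar pull-in speed and cortical tension. In suspension, most cell-associated IgG beads are internalized, whereas a larger share of C3b beads stays outside. Engulfment probably starts less often on C3b: on coverslips with similar opsonin densities, most neutrophils adhere to either coating, but fewer spread on C3b, and they spread more slowly.

One possible explanation for the similarity by pipette is that longer, firmer contact pushes cells into engulfing. Another is coating dose: the pipette behavior holds for beads coated with 100 µg/mL C3b, the suspension behavior for 1 µg/mL. Bead size and type, antibody, medium, temperature and cell preparation also differ. And since the readouts answer different questions, they may not conflict at all.

To measure efficiency, quench the beads that remain outside. Use beads carrying an Atto647-labeled oligonucleotide, and match opsonin densities before attributing any difference to the opsonin itself. Shake ten beads per cell at 37°C for 25 minutes. Stop on ice and split each sample. Add buffer to one half and complementary quencher oligonucleotide, at 1 µM final, to the other. After ten minutes on ice, fix and run flow cytometry, confirming that quenched free beads go dark.

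Within each donor, compare the fraction of background-subtracted mean cell fluorescence that survives quenching. Greater loss means more bound beads remain outside, which you can confirm by confocal microscopy. Do not use the percentage of positive cells for this, because one internalized bead keeps a cell positive however many stay outside.

To settle whether delivery matters, run pipette and suspension assays with the same coated beads, cells, medium, temperature and time, scoring engulfment per bound bead. A gap between coatings that vanishes only by pipette implicates delivery or handling. If it persists, pipette counts preserve the ranking.

Don't assume that the suspension gap carries over to other bead preparations, other phagocytes or microbes; neutrophils do internalize C3b-coated E. coli.

The pipette remains right for studying mechanics and for asking whether cells can engulf a target at all: in suspension too, most neutrophils that bind C3b beads internalize at least one. When you need to know what share of bound beads gets inside, measure it in suspension with and without quencher.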